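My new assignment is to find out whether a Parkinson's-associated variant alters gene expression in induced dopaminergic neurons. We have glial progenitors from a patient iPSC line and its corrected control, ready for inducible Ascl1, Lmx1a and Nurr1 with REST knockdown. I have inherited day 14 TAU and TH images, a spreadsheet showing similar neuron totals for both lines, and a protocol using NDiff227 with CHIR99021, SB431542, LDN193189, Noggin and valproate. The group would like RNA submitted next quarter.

Counts like these arise from two things: cells become neurons, and some of those neurons take on a dopaminergic identity. TAU reports only the first. In glial progenitors the second depends heavily on the medium, and the inherited recipe favours it poorly. I could end up sequencing mostly TH-negative cells and calling the result a dopaminergic phenotype.

So my main decision is to use B27/Neurobasal and remove all five additives. I expect something like ten times the TH efficiency. Keeping NDiff227 would limit the gain, as would even a few early days of CHIR99021. Adult fibroblasts would call for CHIR99021 and an N2 base, but their needs are no guide here.

First, I will add 2 µg/mL doxycycline in glial medium one day after transduction and continue it until harvest. On day 3, I will change to the new base with the customary 2 ng/mL GDNF, 10 ng/mL NT-3, 2 µM LM22A-4 and 0.5 mM dibutyryl-cAMP.

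Support for this recipe is still thin, so a pilot comes before sequencing. In independent batches of both lines, I will try each candidate base with everything, everything except CHIR99021, and no cocktail. On day 14, I will score TH cells per well and TH among TAU-positive neurons, then adopt one medium for both genotypes.

Next, I will stain for DDC and look for potassium-evoked dopamine release near day 21. Even if both are convincing, I cannot call the neurons mature, since pacemaking may be missing weeks later.

Finally, I will stain sister wells for Ki67 and GFAP. Unconverted glia divide more in the simpler medium, so extra glial transcripts in bulk RNA could reflect cell proportions alone. If the lines differ in composition, I will need single-cell measurements before attributing an expression difference to the neurons themselves.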